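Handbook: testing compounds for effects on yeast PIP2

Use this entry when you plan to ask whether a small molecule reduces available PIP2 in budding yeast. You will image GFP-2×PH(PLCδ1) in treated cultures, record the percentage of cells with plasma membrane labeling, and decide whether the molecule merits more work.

1. Include probe strains with inducible myristoylated p110α and kinase-dead p110α. Partial PIP2 depletion by the active enzyme reveals a neomycin response that normal cells do not show.
2. Induce raffinose cultures with 2% galactose for five hours alongside vehicle, compound or 5 mg/mL neomycin. Neomycin checks the assay.
3. Compare live cells within strains, because p110α alone decreases labeling.
4. Avoid claiming sequestration. Probe competition is only one possible explanation, alongside leakiness or fragility.
5. Retain compounds that work only after depletion, and assign them binding and lipid assays.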